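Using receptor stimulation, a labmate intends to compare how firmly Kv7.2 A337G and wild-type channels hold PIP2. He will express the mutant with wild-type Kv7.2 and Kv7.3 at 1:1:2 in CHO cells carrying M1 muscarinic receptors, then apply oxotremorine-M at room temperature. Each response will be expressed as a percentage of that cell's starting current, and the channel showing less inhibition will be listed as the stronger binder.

Dividing by starting current hides the most informative feature of this mutant, which is that it begins at only about 40% of wild type. A337G channels tend to lose a smaller fraction on M1 activation, with wide variation, and decay more slowly with a voltage-sensitive phosphatase. Nevertheless, they need more PIP2.

He should first compare absolute current densities at +40 mV, with and without PIP5K to increase PIP2 production. He can expect wild type to rise about 1.5-fold and the mutant about fourfold, erasing the deficit. Alongside the M1 responses, he should use the phosphatase to time decay (10 seconds, +100 mV) and recovery (30 seconds, −20 mV).

Why would a channel that needs more lipid resist losing it? The cause hasn't been settled. Less PIP2 may occupy the sites needed for opening, while its arrival and departure, or the accompanying change in channel shape, may be slower.

His conclusion doesn't depend on that explanation. If the low current catches up and decay is slow, he should report a greater PIP2 requirement with a slowed response and drop the binding ranking.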